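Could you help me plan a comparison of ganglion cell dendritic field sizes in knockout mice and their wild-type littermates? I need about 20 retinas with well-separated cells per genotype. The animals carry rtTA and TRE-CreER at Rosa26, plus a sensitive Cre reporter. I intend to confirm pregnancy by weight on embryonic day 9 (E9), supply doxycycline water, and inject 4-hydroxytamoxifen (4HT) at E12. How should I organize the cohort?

Move doxycycline to E3, counting from the plug, for every mated female. By E9 the idle Tet promoter may have lost inducibility, probably through silencing, and extra 4HT will not restore it. You could have no arbors to compare. Pilot 1 mg/mL through E13, titrating the E12 injection and including doxycycline-only litters. The E2–E4 window rests on limited evidence, so confirm labeling before expanding. Then collect at least 20/p retinas per genotype across several litters, where p is that genotype's traceable fraction, and compare field sizes with animals as replicates.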